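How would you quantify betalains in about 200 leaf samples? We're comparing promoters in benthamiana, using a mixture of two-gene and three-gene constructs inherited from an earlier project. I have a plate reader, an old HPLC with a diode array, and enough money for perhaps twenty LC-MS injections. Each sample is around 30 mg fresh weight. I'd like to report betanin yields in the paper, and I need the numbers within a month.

I'd read all 200 on the plate reader and report betacyanins as betanin equivalents. Check the construct maps first, though. The two-gene versions probably lack the glucosyltransferase. If so, expect less betacyanin, mainly gomphrenin I rather than betanin, probably because a leaf enzyme glucosylates betanidin at position 6 instead of 5. Compare promoters only within the same gene set.

Grind weighed, frozen tissue, extract in 600 µL of cold water or 20% methanol with 10 mM sodium ascorbate, and spin hard. Keep extracts dark and promptly read 200 µL at 538 nm, 480 nm for betaxanthins, and 700 nm for haze. Subtract haze and an empty-vector leaf blank, diluting anything above an absorbance of 1. Calculate using 60,000 L/mol/cm and 550 g/mol, correcting for path length. Betanin also absorbs at 480 nm, so that reading needs correcting too.

In week one, run each construct on the HPLC beside fresh beet extract and gomphrenin I from Gomphrena globosa flowers, using C18 with a water and acetonitrile gradient containing formic acid. Spend about twelve LC-MS injections on representative peaks and save the rest. Both isomers give m/z 551 and absorb near 538 nm, so require co-elution before naming either.

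Read the plates in week two, randomising samples and including a pooled extract on each. Then check about 30 by HPLC. Where betanin dominates and its share of the pigment is consistent for a construct, use that share to convert equivalents into betanin yield per gram fresh weight. Where it varies, run that construct's samples individually. Leave results for constructs making mainly gomphrenin I as betanin equivalents.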